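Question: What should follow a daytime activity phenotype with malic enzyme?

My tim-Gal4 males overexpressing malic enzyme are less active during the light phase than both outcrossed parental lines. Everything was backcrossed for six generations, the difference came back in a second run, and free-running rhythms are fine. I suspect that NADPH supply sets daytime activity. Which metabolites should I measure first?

Best answer: Hold off on metabolites until you know that malic enzyme itself matters. With tim-Gal4, making even an irrelevant protein can redistribute daily activity without disturbing free-running rhythms. Backcrossing and repetition cannot exclude that, and your parental lines overexpress nothing from a UAS transgene.

Rerun the experiment with matched flies expressing β-galactosidase and luciferase from the same driver, plus their UAS-only lines. Score each male as day minus night activity, divided by their sum, and compare genotypes by ANOVA with Tukey's test. Pursue NADPH only if malic enzyme stands apart from both proteins as well as its parents.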